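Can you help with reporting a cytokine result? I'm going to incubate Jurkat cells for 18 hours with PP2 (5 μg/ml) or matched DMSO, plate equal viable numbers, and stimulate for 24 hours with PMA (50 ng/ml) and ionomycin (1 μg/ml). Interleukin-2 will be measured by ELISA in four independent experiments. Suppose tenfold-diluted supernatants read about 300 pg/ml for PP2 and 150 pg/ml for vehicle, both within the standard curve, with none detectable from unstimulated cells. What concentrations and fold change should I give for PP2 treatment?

Report about 3,000 pg/ml (3.0 ng/ml) of interleukin-2 for PP2 and 1,500 pg/ml (1.5 ng/ml) for vehicle, a twofold increase with PP2.

The readings describe the diluted samples, so each is multiplied by ten to recover the concentration in the culture supernatant. Both fall within the standard curve, and the shared dilution cancels in the ratio. Give unstimulated samples as below the detection limit, and use stimulated vehicle cells as the denominator for the fold change.

An increase may look odd for a Src-family inhibitor, since PP2 blocks Lck and therefore T-cell receptor signalling. However, PMA activates protein kinase C and Ras signalling, and ionomycin raises cytosolic calcium, so your stimulus enters downstream of Lck and there is no requirement for PP2 to suppress it. The DMSO is matched, and plating equal viable numbers corrects for any difference in growth or survival during pretreatment.

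For the final figures, calculate the PP2-to-vehicle ratio within each experiment and give the geometric mean of the four ratios with its 95% confidence interval. Show the concentrations as individual paired values with their means and standard deviations, counting each independent experiment as one replicate.

A suitable sentence would be: "Pretreatment of Jurkat cells with PP2 (5 μg/ml, 18 hours) increased supernatant interleukin-2 approximately twofold after 24 hours of PMA and ionomycin stimulation (3.0 versus 1.5 ng/ml with DMSO; four independent experiments), while interleukin-2 was undetectable without stimulation."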